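A biochemist who sees a bright fluorescent tag and a band of the right size expects a usable protein. With human zinc-finger proteins, though, preparations passing both checks often yield no binding motif in DNA selections. Why they fail is unknown.

An engineer may similarly trust a microchannel that copies its mold faithfully. But channels cast in a water-softening polymer composite lose much of their depth during soaking and sealing, and carry less flow than predicted. Each check asks less than the real job does.

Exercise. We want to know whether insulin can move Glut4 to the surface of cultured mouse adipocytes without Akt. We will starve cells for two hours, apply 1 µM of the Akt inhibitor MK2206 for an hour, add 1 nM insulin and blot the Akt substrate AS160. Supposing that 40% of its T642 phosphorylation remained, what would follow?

Solution. The question concerns a completed action, while the evidence concerns one preliminary. Such evidence errs toward success, because other requirements go unexamined. The phosphate is our glowing tag or freshly cast channel, and trusting it could lead us to propose an Akt-independent route for movement that never occurs.

Only the persistence of phosphorylation would follow. Under these conditions MK2206 can leave a substantial band and essentially no translocation, so even a discounted estimate is unsafe, and dosing until the band vanishes would overshoot. The mechanism is unsettled and reports are mixed, so find out directly. Titrate from 0.01 to 10 µM in HA-Glut4-GFP cells, measuring surface HA relative to GFP with and without insulin. Use the lowest dose that abolishes the response, and attribute the block to Akt only if drug-resistant Akt2-W80A reverses it.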